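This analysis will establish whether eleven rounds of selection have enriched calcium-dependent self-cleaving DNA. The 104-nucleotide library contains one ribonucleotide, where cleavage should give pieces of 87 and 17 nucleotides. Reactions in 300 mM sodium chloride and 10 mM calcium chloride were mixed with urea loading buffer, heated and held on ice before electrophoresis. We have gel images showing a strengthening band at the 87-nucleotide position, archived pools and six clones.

We will require evidence of strand scission before scoring activity. Band intensity is insufficient because reaction salts let some guanine-rich strands refold in urea within minutes of cooling. These intact molecules can migrate with the product and be enriched every round.

Pools and clones will be reassayed after quenching with 20 mM EDTA, ethanol precipitation and a 70% ethanol wash. Pellets will be dissolved in 7 M urea with EDTA and no added salt, heated at 90 °C for five minutes and loaded immediately, with no time on ice.

Each clone will carry different labels on either side of the ribonucleotide. Separation of the labels into the 87- and 17-nucleotide pieces will count as cleavage. A fast band holding both labels, with no small fragment, will count as folding. We will also put all-DNA versions through the original workup, where any persistent fast band cannot represent RNA cleavage.

Calcium dependence and guanine content will not decide classification, since both fit either explanation. If folded strands dominate, selection will restart from an early archive using the revised preparation.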